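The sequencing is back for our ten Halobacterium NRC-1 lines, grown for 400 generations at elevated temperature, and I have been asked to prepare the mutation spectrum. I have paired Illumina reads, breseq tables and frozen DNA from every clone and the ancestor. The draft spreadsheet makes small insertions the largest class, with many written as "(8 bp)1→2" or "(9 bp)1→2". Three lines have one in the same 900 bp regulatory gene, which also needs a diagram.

I can't accept that largest class yet. This organism has active insertion sequences (IS), which often duplicate their target on arrival. Short reads cannot bridge an element, and breseq can print the duplication with no element named. The spreadsheet may be crediting transposition to small indels and understating the DNA gained at those sites about a hundredfold.

First, I'll extract every short one-to-two-copy call and compare its length with known target duplications, roughly 8–11 bp for Halobacterium. Sizes recurring at unrelated loci also deserve attention. Changes within homopolymers or existing repeats stay under likely slippage.

Second, I'll move the matches into a provisional IS category. This will affect the spectrum most, and it includes the apparently in-frame 9 bp calls.

Third, I'll open the alignments with clipped bases and mates visible. Flanks leading into opposite ends of an element support insertion. Reads holding two adjacent copies, with unique DNA on both sides, send a call back to the indels.

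Fourth, I'll amplify the three regulator alleles and representatives of each duplication length beside ancestral DNA. I need unique flanking primers and enough extension time for several kilobases. An element usually adds 0.5–2 kb, sometimes over 3 kb, while a tandem copy hardly moves the band.

Fifth, I'll Sanger-sequence both ends of the larger products to determine identity, orientation and repeats. Target length cannot name the element.

Sixth, I'll size each allele as ancestor plus element plus one target. Should an 8 bp call hide a 1,300 bp element, the regulator becomes 900 + 1,300 + 8 = 2,208 bp. My diagram would show an interrupted gene with the element between its repeats.

Finally, I'll merge each duplication and its associated junctions into one event and tally confirmed and inferred insertions separately. This rule rests on limited evidence and has no known error rate, so my own checks must show how well it suits our breseq version.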